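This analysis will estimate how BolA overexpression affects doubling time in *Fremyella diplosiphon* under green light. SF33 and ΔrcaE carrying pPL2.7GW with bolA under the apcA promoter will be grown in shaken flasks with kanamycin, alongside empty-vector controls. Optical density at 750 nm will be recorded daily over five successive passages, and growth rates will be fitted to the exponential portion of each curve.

Kanamycin will be fixed at 3.5 µg/ml for SF33 and 6 µg/ml for ΔrcaE, which preserves growth and overexpression. This construct causes lysis well below the 50 µg/ml that empty-vector SF33 withstands, sometimes only after several passages, so curves obtained under conventional selection would confound growth with cell death. Every passage will include inspection of a centrifuged sample for blue or pink pigment in the supernatant. Doubling times will be reported for cultures that remain free of lysis, once immunoblotting confirms elevated BolA in the overexpressors relative to controls.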